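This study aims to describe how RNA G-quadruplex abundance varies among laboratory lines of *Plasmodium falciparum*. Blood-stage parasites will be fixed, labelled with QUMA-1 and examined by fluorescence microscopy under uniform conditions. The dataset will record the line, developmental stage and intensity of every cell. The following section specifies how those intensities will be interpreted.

Much of the QUMA-1 fluorescence in fixed *P. falciparum* appears to arise from nuclear DNA, despite the dye's RNA selectivity in human cells. Per-cell totals therefore overstate RNA. Because supporting evidence is sparse, we will verify the source in every line.

Before staining, stage-matched, permeabilised slides will spend one hour at 37°C in buffer, DNase (about 0.12 U/µl), or RNases A and T1. Loss of DAPI staining will confirm DNA digestion. Comparisons of candidate RNA quadruplexes will use only RNase-sensitive, DNase-resistant signal, and samples without these controls will support no abundance claims.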